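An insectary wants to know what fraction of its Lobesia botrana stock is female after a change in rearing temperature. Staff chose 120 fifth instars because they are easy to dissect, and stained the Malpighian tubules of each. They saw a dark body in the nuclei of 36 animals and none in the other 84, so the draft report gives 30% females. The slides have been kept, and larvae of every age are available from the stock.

Repeat the count with third instars, or sex late larvae by their gonads, and treat the 84 negatives as undetermined. The reason follows from how a positive arises.

Females carry a W chromosome. As tubule nuclei become polyploid, its copies form a dark body, but more copies do not guarantee a bigger body. In this species it is clear in third instars, tiny or absent in large fifth-instar nuclei, and fragmented in adults.

Let p be the female fraction and s the chance that a female scores positive. If males never score positive, the expected number of positives among N animals is N × p × s. With F positives, F/N therefore estimates p × s. The draft assumes that s is 1, which even perfect staining cannot ensure at this stage. That leads to these steps.

1. Bring s close to 1 by using third instars. Briefly fix their tubules in Carnoy fixative and stain with 1.5% lactic acetic orcein.
2. Examine many nuclei per animal beside independently sexed controls of the same stage.
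3. Call a consistent body female, however small. Call absence male only if control females reliably show the body.
4. For late larvae, find the testes or ovaries during dissection, or rear them and sex the pupae or adults.
5. With U undetermined animals, bound the sample's female fraction between F/N and (F + U)/N. The present slides give 30% to 100%. Keep the undetermined in N, because the males are among them.
6. To estimate p from those slides, blindly score known fifth instars of both sexes. Take s as the share of known females scored positive and, provided no males score positive, calculate F/(N × s). This cannot sex any individual negative.

The stage pattern rests on qualitative observations of one colony or population, so s must be measured in this stock. A result near 1:1 would not validate the scoring.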